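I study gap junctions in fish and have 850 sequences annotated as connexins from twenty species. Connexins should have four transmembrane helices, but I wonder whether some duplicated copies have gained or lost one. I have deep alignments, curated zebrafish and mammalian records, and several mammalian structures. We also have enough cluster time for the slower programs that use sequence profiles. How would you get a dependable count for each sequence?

Most people would pick the best-rated profile program and trust deep alignments and a classic fold to do the rest. Unfortunately, none of those establishes accuracy within a family. Ratings come from dissimilar proteins, whereas your duplicates can reproduce one error across a whole clade. That would look exactly like the evolutionary change you hope to find.

Here is what I would do.

1. Work out from the curated records what share should have four helices, and look for entries wrongly named as connexins.
2. Screen for transit and signal peptides and remove real ones, taking care not to cut off a first membrane helix. Wherever you remove a signal peptide, require a non-cytosolic start.
3. Try several predictors with different algorithms on well-characterized connexins from every large subfamily. Give this the most care, since a tool can fall tens of points below its advertised accuracy while another holds steady.
4. Map experimental topology onto a fish sequence only when the homolog is over 40% identical, has over 80% of the query's length, and aligns across all helices.
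5. Hold a weighted vote at each residue. Predictors carry their per-protein accuracy, between 0 and 1, and experimental evidence carries about 20. Divide each label's summed weight by the total, and use the results to constrain a topology hidden Markov model.
6. Score reliability by averaging the posterior probabilities of the best path's labels. Begin by accepting scores above about 0.85, then reset that line using your known connexins.
7. Read the alignments for every apparent gain or loss, contested vote and weak score before proposing any change in architecture.

This advice rests on GPCR work with older tool versions, where rankings vary from lab to lab without explanation. It may not hold for connexins, so check the finished pipeline on known members with their own experimental evidence withheld.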